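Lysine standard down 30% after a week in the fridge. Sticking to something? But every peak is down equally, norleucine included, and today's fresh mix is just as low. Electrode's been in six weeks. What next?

My best bet is lost electrode response. Sticking or storage wouldn't lower every peak equally, and the fresh mix is just as low. Six weeks is also beyond the usual life of a disposable gold electrode.

First I'll compare background, pH readout, pressure and retention times with the last good run, and confirm that the waveform and injection volume haven't changed. If nothing points elsewhere, I'll fit a new disposable electrode and gasket, or polish a conventional one, let the background settle and inject the standard three times. Areas back within about 10% of the old values would settle it.

If they're still low, the reference electrode is next, since drift shifts the applied potentials. I'll check it in pH 7 buffer and against a good spare, and replace it if it's more than about 30 mV off.

After that comes short injection. I'll purge the syringe, look for leaks and check the needle depth, then weigh a vial before and after several injections. If both mixes came from one stock or pipette, I'll also make an independent dilution. Should everything pass, I'll remake the hydroxide and acetate eluents.

This week's samples are probably usable if lysine to norleucine ratios held and the bracketing standards agree. I'll recalibrate after the fix and start logging raw norleucine area, because ratios hide this kind of decline.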